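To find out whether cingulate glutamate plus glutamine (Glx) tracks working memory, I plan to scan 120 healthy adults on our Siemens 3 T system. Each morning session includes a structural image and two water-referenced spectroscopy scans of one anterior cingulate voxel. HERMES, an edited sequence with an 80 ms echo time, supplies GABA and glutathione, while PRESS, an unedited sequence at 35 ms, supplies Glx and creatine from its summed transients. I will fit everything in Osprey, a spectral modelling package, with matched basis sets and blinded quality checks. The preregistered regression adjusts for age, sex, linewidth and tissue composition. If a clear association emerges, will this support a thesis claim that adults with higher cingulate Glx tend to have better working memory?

The claim is an association between people, so I need to consider whether something else could make Glx look higher in those with better memory. Is the water reference a candidate? Cerebrospinal fluid contributes water but almost no Glx, and grey matter contains more Glx than white. Anatomy could therefore shift the estimate while also tracking age and cognition. However, the structural image supplies tissue fractions, and the regression includes both composition and age, which covers the main route.

Could people with poorer memory simply move more? Movement broadens peaks, and broad peaks change how the fit divides signal between Glx and the underlying macromolecules. That could produce a correlation, but linewidth is adjusted for and quality is judged blind. Osprey also aligns individual transients before combining them, limiting the effect of frequency drift. I see little reason to expect a large remaining bias in healthy adults.

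Does having two echo times cause trouble? At 80 ms, the coupled glutamate and glutamine signals have dephased and decayed considerably, so Glx from HERMES would not be interchangeable with a short-echo estimate, though results on how well the two agree differ between labs. But here everyone's Glx comes from PRESS at 35 ms, fitted with its matching basis set. That is an established way to measure it at 3 T. Glutamate and glutamine overlap at this field, but the claim concerns their sum, so they need not be separated.

Are 120 people enough? The standard error of a modest correlation is roughly one over the square root of 117, or 0.09. That gives about 80% power for a correlation near 0.25, slightly less after adjustment. Random measurement error would tend to weaken the relationship, and preregistration limits the scope for picking a lucky result.

Yes, go ahead as planned. I am confident that a clear positive association from this design would support saying that, among healthy adults like those sampled, people with higher anterior cingulate Glx tend to have better working memory.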